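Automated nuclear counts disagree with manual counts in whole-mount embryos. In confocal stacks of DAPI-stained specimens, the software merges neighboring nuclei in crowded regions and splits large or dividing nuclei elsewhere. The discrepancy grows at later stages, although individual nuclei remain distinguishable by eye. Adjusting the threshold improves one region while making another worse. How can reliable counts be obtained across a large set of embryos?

Replace thresholding with a trained 3D segmentation model, since no single threshold can handle both crowding and variable nuclear size. I would use StarDist 3D for rounded nuclei, or Cellpose if shapes are irregular.

1. Check the stacks in side view. Aim for at least five slices per nucleus, typically 0.5 to 1 µm apart. If deep nuclei blur or fade, improve clearing and refractive index matching.
2. Normalize intensity per stack and supply the correct voxel dimensions, because wrong z scaling causes both merges and splits.
3. Fully annotate 10 to 20 small 3D crops spanning stages, depths, crowded regions and mitoses. Correcting preliminary masks in napari saves time. Decide beforehand when a dividing nucleus counts as two.
4. Train, then test on separate, manually counted embryos. Score merges and splits separately at each stage, since they can cancel in the total.
5. Add failed regions to the training set until error approaches the disagreement between two human counters.
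6. Freeze the settings and run the batch, reviewing objects near half or twice the typical volume for that stage.

If you only need counts, try 3D spot detection in TrackMate or Imaris first, with a diameter set for each stage. If late embryos defeat both approaches, estimate totals by optical fractionator sampling.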